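You might assume that poorly silenced gourd seedlings needed more bacteria. Yet when germinated seeds soak in Agrobacterium carrying a gene-silencing vector, a dilute suspension works much better than the density customary for leaves. Overload possibly stresses the seedlings or provokes their defences.

Chemists meet something similar when they tag ketones in natural organic matter for mass spectrometry. A large excess of reagent labels almost as poorly as too little, and nobody knows why. These cases share a curve that rises and then falls.

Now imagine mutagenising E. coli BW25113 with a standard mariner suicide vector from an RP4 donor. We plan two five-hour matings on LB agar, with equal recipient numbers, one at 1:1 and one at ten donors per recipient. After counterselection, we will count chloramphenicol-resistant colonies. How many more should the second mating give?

Anyone answering ten times as many is assuming that output keeps following input. But a treatment can pass its optimum, after which losses outrun gains. Our donors are the soaking bacteria, or the labelling reagent, and our colonies are the product. Expect that forecast to be too high. The second mating could even give fewer.

The analogy can't tell you why, but bacterial genetics can. Natural RP4 makes its new host resist further mating. Standard suicide vectors omit that entry-exclusion function, so surplus donors keep engaging the same recipients and can kill them.

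To recover more mutants, express the exclusion gene, trbK, from inside the transposon. It must travel, because a copy left in the donor protects no recipient. Run both ratios with and without it, in triplicate, counting total and edited recipients. If survival drops with donor excess and recovers with trbK, you have identified the killing.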